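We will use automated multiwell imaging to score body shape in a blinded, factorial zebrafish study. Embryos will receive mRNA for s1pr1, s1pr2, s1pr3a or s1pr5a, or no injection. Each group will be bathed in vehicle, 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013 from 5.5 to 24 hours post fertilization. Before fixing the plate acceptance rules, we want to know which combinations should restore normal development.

Acceptance rules will not rest on the antagonists' mammalian labels, because doing so could reject sound plates. Under these conditions, the nominal S1pr3 antagonist TY52156 rescues only S1pr1 among the four receptors. VPC23019, sold for S1pr1 and S1pr3, appears to rescue all four. JTE013 can fail against its nominal target, S1pr2, although the evidence for that is thinner.

A plate will pass if uninjected vehicle controls develop normally and injected vehicle controls show their overexpression phenotypes. For all twelve drug and receptor pairs, we will calculate rescue as the fraction abnormal in vehicle minus the fraction abnormal in drug, within each clutch. Supposedly spared receptors will be analyzed as possible targets. Rescue will not be interpreted as proof of binding.

Before using any compound to assign a normal function to a subtype, we will compare vehicle and 1, 10 and 100 µM in control and verified knockout embryos. We will make the assignment only where the drug mimics the knockout and adds nothing to it, and will then adopt the lowest effective dose.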